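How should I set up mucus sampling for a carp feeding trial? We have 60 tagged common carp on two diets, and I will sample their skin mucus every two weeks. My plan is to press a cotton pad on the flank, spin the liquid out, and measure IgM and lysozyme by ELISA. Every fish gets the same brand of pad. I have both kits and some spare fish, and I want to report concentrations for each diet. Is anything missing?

**Best answer:** You are missing a check that the cotton releases both proteins. Absorbents retain proteins selectively, so identical pads can make every reading falsely low. A constant proportional loss might preserve your diet ranking, but it would understate concentrations and could hide weak samples.

In salmon mucus, cotton tends to lose both specific IgM and complement C5, while medical wipes keep IgM but lose C5, and gauze does the reverse. That evidence is limited and may not apply to carp or lysozyme, so test your own supplies.

Scrape mucus from about twenty spare carp and split each sample into 300 µL aliquots. Load these into 0.45 µm centrifugal filters holding comparable amounts of cotton, wipe or gauze, plus one filter without absorbent. Spin at 13,000 × g for ten minutes at 4°C. Assay both proteins against standard curves, keeping matched aliquots on one plate.

Percentage recovery is 100 × absorbent concentration / control concentration. For each protein, choose the material with high, steady recovery in both weak and strong samples. If the winners differ, collect with both and keep their filtrates separate.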